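When you lower the expression of US28, a constitutively active Gq-coupled receptor from human cytomegalovirus, its inositol phosphate signal falls far less than its protein does. In inducible HEK cells, expect about half the raw signal to remain after removing over 90% of the protein, and a fifth to a quarter after removing over 99%. These are rough guides, resting on one clone. In infected glioblastoma cells, blocking viral DNA replication makes US28 essentially undetectable by western blot, yet most of its signal remains.

Scaling activity to band intensity can therefore underestimate the remaining signal by about fivefold or more. A missing band does not show that signaling is off, and a small effect of lowering expression does not show that the receptor is unimportant.

In infected cells, the signal comes from US28 itself and needs G-protein coupling but not chemokine binding. Why so little protein gives so much signal is unknown.

Whatever the cause, measure signaling directly. Compare full-expression, reduced-expression and receptor-null cells side by side under matched treatment, with a blot at several exposures. Take background from the null cells, because raw readings include it and fully repressed cells cannot be assumed silent. A workable assay is to label cells with tritiated myo-inositol, let inositol phosphates accumulate for three hours in 20 mM lithium chloride, and express their counts as a fraction of total incorporated label.

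If you need graded activity, titrate expression and read the remaining activity from your own plot of background-corrected signal against protein. In a Tet-off line, 1–1000 pg/ml doxycycline is a workable range.

If you need zero activity, use a knockout. In infected cells, deleting US28 brings the signal to background, whereas lowering its expression by blocking replication does not.

The mismatch holds for inositol phosphate accumulation in HEK Tet-off cells and in infected U373MG glioblastoma cells treated with the replication inhibitor phosphonoacetic acid, which also affects other viral genes. It isn't established for other receptors, RNA knockdown, or readouts such as calcium or transcription, so run the same comparison in those cases too. First confirm that full-expression cells signal above the null. In these glioblastoma cells, US28 gives no detectable chemokine-triggered calcium release even while its inositol phosphate signal is strong.

Then let the null control decide. If the reduced cells match it, the reduction is enough for that readout. If they signal well above it, treat them as active however blank the blot, and use a knockout or your measured calibration.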